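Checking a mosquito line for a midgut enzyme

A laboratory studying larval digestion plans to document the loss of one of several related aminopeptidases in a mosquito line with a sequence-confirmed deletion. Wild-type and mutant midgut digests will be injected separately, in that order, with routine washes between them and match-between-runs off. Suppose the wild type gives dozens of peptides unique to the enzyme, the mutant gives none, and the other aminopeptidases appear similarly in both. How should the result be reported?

A simple reading of detected or not detected becomes unreliable when samples lacking a gene still yield peptides assigned uniquely to its product. This is known for a metalloproteinase in snake venom. In such cases, separately run samples are compared for coverage and abundance of the same peptides, and patchy traces are taken as probable absence. Tandem mass tag batches that combine positives and negatives need different handling, with intensities judged against known negatives in the batch and calls confirmed by another method.

Here the mutant gives no unique peptides. It is a genetically established negative, it contains the related enzymes, and it follows a strong positive through the normal washes. The experiment thus already includes the conditions under which background would be measured, and there is none to discount. Some knockouts behave this way, and the ordinary analysis applies.

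1. Process both genotypes with the same database, search settings and false discovery threshold, keeping the target's sequence in the database.
2. Count the peptides unique to the target in each run. Leave out those shared with other aminopeptidases, since the mutant is expected to contain them.
3. Apply the usual minimum of two unique peptides. The wild type passes comfortably, and the mutant does not.
4. Show the other aminopeptidases alongside the target. Their similar signals demonstrate that the mutant sample was loaded and analyzed properly.
5. Present the peptide counts with the sequencing evidence for the deletion, and state the injection order and search settings in the methods.

A coverage threshold or background correction would contribute nothing to this comparison, because the two genotypes are already fully separated and the protein evidence agrees with the DNA. Report the aminopeptidase as present in the wild type and undetected in the deletion line, and proceed with the digestion experiments.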